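A microbiologist would naturally assume that bacteria admitting a viability dye are dead. Yet with a dye enhancer present, resistant E. coli exposed to ampicillin can register as killed, possibly because mild wall stress lets dye through. Drug-free controls reveal nothing amiss. A treatment can change how a test works, and only controls receiving that treatment will show it.

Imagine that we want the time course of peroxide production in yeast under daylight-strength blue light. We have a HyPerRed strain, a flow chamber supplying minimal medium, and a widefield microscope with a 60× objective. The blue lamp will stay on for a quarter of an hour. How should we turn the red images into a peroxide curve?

The measuring device sits inside the treated cells and takes the same exposure, so its output can mix response with damage. The lamp is our ampicillin, and HyPerRed our dye. The particular trouble here is that blue light bleaches this red protein, so a plain brightness curve would suggest that peroxide was disappearing.

Oxidation can at most roughly double the sensor's brightness, whereas bleaching keeps accumulating. Raw fluorescence thus runs flat for some two minutes and then slides, faster in stronger light, while peroxide increases. The equivalent of a drug-exposed resistant strain is light-exposed yeast carrying C199S, a variant insensitive to peroxide. Film it identically at every intensity used. Normalise each cell to its own pre-light brightness, then divide the sensor by the matching C199S mean, frame by frame. Plot that ratio, which rises as the sensor fades less than the control, beside both uncorrected traces.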